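Under anaerobic conditions, light-generated cob(I)alamin, or Co(I), in the B12-binding domain of the photoreceptor CarH decays to Co(II) faster in Tris than in phosphate. In Tris at room temperature, the wild-type domain converts completely in about an hour. Keeping the protein in Tris therefore understates how long Co(I) can last. Even a clean, reproducible decay describes the protein in that buffer, so compare buffers before attributing the timescale solely to the protein or to trace oxygen.

**What should I do to preserve Co(I)?**

Exchange into phosphate before illumination, and keep the sample anaerobic. A suggested, unoptimised starting recipe is 50 mM sodium phosphate and 100 mM NaCl at pH 7.5. Expect slower decay rather than indefinite stability. Report the buffer, concentration, pH and temperature with every lifetime, and compare proteins only in the same buffer.

**Why does the buffer matter?**

One untested explanation is that Tris reacts with Co(I), whereas phosphate is more inert. Alternatively, phosphate may stabilise the protein-bound Co(I), with Tris a bystander. Exchanging thoroughly into phosphate covers both possibilities.

**Does this apply to my protein?**

The effect is established for the isolated *Thermus thermophilus* CarH domain and its H132A variant, so switch those without further testing. For full-length CarH, other B12 proteins or other buffers, assume neither that phosphate will help nor that your usual buffer is harmless.

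**How do I check another system?**

For those systems, split one batch and exchange it thoroughly into phosphate or your usual buffer, matching pH, ionic strength, temperature, degassing and illumination. Follow Co(I) at 388 nm and Co(II) at 475 nm in replicate sealed cuvettes. If half-lives differ reproducibly, use the buffer giving slower decay. This shows that the buffer matters, but not why. If they agree, check seals and degassing, since oxygen could mask a difference. If agreement persists, keep your buffer, although both buffers could still be shortening the lifetime.

**When is Tris still the right choice?**

Keep Tris when preparing CarH's Co(II) state, which phosphate would delay. It also suits measuring or freezing within seconds of illumination, because little Co(I) decays in that time. Keep it for making the light-adapted state in air too, since oxygen removes any Co(I) within milliseconds. When you need Co(I) to last in the anaerobic CarH domain, use phosphate.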